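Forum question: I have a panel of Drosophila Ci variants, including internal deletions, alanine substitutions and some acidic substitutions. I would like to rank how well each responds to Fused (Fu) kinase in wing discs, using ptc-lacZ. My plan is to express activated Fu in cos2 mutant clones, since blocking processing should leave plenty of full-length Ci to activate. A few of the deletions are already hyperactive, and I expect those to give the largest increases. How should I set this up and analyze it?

Best answer: Removing Cos2 can change the sign of the response. Fu still strongly stimulates intact Ci there, but variants missing a site cluster fail to rise and often fall. That includes hyperactive deletions that respond well with Cos2, which probably helps Fu use an incomplete set of sites. Your ranking could put good responders last.

1. Map every change against all reported Fu sites, including S218, S286/T294, S1230 and S1382, even those dismissed in cell culture. A deletion can both relieve inhibition and remove activating sites. Without Cos2, expect intact Ci to roughly double and site-loss variants often to lose a third to two-thirds of their activity. Expect little change if lost sites are combined with acidic mimics elsewhere.
2. Make each variant an endogenous knock-in and the sole Ci source. Include dose-matched wild type in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. Activating deletions may already be near maximal without Cos2.
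4. Express activated Fu in both smo and smo cos2 clones, ideally with matching smo genotypes for the baselines. Activity is clone intensity divided by border intensity in wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it. Test it two-sided.
5. Before calling anything unresponsive, compare its anterior-posterior border with and without Fu kinase activity.

Confirm that wild type rises without Cos2, so you know the kinase works. Stain full-length Ci to distinguish activity from abundance. Score anterior Engrailed too, because ptc-lacZ can saturate and Engrailed can repress ci transcription.

The reversal is unexplained and rests on limited evidence with membrane-tethered Fu and baselines unmatched for smo, so your matched controls matter. Confirm site attributions with point mutants, particularly for S286/T294. Do not extend the reversal to normal border signaling or vertebrate Gli proteins.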